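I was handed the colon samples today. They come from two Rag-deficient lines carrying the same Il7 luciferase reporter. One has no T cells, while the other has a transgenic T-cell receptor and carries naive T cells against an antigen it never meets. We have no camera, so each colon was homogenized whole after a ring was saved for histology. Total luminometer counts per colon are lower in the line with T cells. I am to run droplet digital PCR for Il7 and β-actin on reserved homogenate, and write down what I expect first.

What catches my eye is that the counts are per colon, while my PCR result will be per β-actin. These colons probably contain different amounts of epithelium. With no T cells to consume it, IL-7 accumulates and expands the very cells that produce it.

Total counts follow producer number times promoter activity, so less epithelium could explain the whole drop. My ratio follows producer fraction times transcripts per producer, divided by average β-actin transcripts per cell. Since much of the RNA is epithelial, the size difference mostly divides out. Counting droplets doesn't alter that.

What remains is regulation. IL-7 receptor signaling appears to hold Il7 down, and consumption should ease that restraint. I'll therefore predict modestly higher Il7/β-actin in the dimmer line, as I would after restoring T cells by transfer.

First I need crypt height, producers per crypt and Ki67 scores from the saved rings. Then I'll divide the between-line ratio of counts by the ratio of producer numbers, using age-matched animals. If that exceeds one, my PCR should point upward too.

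Next come the controls. These naive cells already help separate consumption from activation, provided the mice resemble ordinary recipients eight to twelve weeks after transfer. I'll request Rag-deficient hosts without the IL-7 receptor, which should show no overgrowth, high starting Il7 and no response to T cells. I'll also request a transfer of receptor-deficient T cells into our T-cell-free line. Overgrowth should persist, though that means little unless I confirm engraftment.

Other labs have mixed findings, so I must test the direction and size here. I'll look for colitis, since leukocyte RNA could bury the rise, and check for antibiotic use, which would weaken the contrast. Selective loss of a rare producer would also spoil my reasoning. I won't claim faster transcription without nascent RNA from sorted producers, and neither instrument tells me how much IL-7 protein is available.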